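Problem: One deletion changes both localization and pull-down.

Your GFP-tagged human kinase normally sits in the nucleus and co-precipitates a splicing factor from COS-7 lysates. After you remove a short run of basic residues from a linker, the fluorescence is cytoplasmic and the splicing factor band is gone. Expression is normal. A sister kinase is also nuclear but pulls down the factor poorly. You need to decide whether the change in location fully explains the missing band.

Diagnosis: The deletion may have removed both an import signal and a binding determinant. You need to disturb the motif while leaving import working.

What to avoid: Do not settle the matter by adding a viral nuclear localization signal (NLS). The band can return even when the native motif contributes to association, perhaps because the partner accepts either basic sequence. Placing the signal beside a remote tag does not rule this out. Changing the entire run to alanines also blocks import, which leaves you needing the same rescue.

Remedy:

1. Locate the classical monopartite core within the run. Of its four residues, importin relies on the basic ones at positions one, two and four. If your signal is bipartite or nonclassical, first find which positions can change without harming import.
2. Starting from wild type, build two mutants at position three only. Use alanine for one and a gentler replacement for the other, borrowing from the sister kinase's NLS if it differs there. Add no extra NLS.
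3. Check that the GFP signal of each remains nuclear. A cytoplasmic mutant cannot answer your question.
4. Precipitate both mutants together with wild-type and deletion controls, and blot for the splicing factor.
5. Edit the sister kinase's own NLS to match your motif, confirm that its location is unchanged, and test its pull-down. Repeat for every candidate site, as nearby folded domains can hide one.

Reading the outcome: Nuclear fluorescence with a weak or missing band implicates the motif beyond import. A normal band means only that position three accepts those replacements, leaving the basic residues untested. A gain by the sister kinase is supportive, but its absence tells you little. If rescue is all you have, call the binding role unresolved.

Limits: This advice rests on sparse, qualitative overexpression evidence, and the rate of misleading rescues is unknown. Neighboring sequence may matter too. Direct contact and physiological relevance need separate experiments.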